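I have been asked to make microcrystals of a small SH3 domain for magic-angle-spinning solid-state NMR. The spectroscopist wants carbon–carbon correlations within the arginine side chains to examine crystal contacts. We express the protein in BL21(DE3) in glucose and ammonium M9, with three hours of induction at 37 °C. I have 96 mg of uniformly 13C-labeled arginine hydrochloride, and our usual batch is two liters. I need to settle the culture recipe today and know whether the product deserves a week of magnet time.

First I convert the salt. Dividing 96 mg by 1.2 gives 80 mg of free arginine, or 40 mg/L in two liters. That matches the 30–50 mg/L I would budget for new cells and target protein, so it is tempting.

But the budget assumes that added arginine shuts down the cells' own supply, and feedback inhibition is not enough to ensure that. Incorporation follows a sigmoid, staying low up to about 40 mg/L and passing 85% at 80–120 mg/L. Diversion into polyamines might explain this, though that is unproven. The dilution happens in the cells, so a solid-state probe suffers from it just as a solution probe does. With a rotor of fixed volume, I cannot compensate by packing in more weakly labeled protein.

I will therefore halve the volume and protect the concentration.

1. I will grow one liter to an OD600 of about 0.6.
2. I will add all 96 mg, giving 80 mg/L of free arginine.
3. After 30 minutes I will induce, then express for three hours at 37 °C.
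4. Before crystallizing, I will record solution 1H–13C HSQC spectra of the product and a concentrated unlabeled reference.
5. I will calculate s, the mean labeled-to-reference height ratio of the natural-abundance methyl peaks, to correct for concentration and scan count.
6. I will calculate the same ratio, R, for each arginine Cδ–Hδ peak near 43.5 and 3.1 ppm, skipping reference peaks near the noise. Averaging 0.011 × R/s gives an approximate labeled fraction.

These doses rest on one small protein in one strain, and other labs report mixed results, so the booking waits for my check. If labeling is poor, I will order more arginine, test small cultures across 40–160 mg/L, fit a sigmoid and use the lowest dose on the plateau.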